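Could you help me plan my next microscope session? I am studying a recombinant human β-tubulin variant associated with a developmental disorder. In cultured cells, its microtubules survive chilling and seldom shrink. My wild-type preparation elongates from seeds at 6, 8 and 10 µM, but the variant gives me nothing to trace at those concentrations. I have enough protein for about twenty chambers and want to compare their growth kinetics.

Dilute the pure variant stepwise to well below your wild-type range, trying 6, 4, 3, 2, 1 and 0.5 µM. It may favor assembly so strongly that your usual concentrations make it polymerize away from the seeds. Wherever growth is measurable, collect several concentrations and fit rate against concentration as v = kC − b. Compare slopes with wild type even if the ranges never overlap. Only if every dilution fails, compare a 1:1 blend with wild type at equal totals, confirming that the wild-type half alone cannot grow. Those rates describe only the blend.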